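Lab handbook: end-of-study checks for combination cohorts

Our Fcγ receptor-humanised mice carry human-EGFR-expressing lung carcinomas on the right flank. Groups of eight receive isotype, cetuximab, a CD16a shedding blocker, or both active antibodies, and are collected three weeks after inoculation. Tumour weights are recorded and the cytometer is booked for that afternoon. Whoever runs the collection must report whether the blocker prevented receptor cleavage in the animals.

1. Base the verdict on blood NK cells. Tumour NK cells and macrophages may lose CD16a despite effective treatment, probably through processes besides shedding.
2. Stain promptly on ice with a non-competing CD16 clone, so handling and masking do not mimic loss.
3. Record the CD16a-positive percentage of live CD45⁺CD3⁻NK1.1⁺ singlets. Defining NK cells by CD16 would hide those that shed it.
4. Verify that cetuximab lowers this percentage against isotype, because the pattern is not established for every model.
5. Report blockade if the combination exceeds cetuximab alone, since that shows protection against the loss.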